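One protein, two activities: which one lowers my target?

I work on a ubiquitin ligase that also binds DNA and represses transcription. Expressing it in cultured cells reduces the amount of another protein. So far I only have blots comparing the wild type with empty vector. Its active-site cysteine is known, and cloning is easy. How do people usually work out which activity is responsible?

Best answer: Change where the protein sits and leave its active site alone. The customary cysteine substitution can knock out repression too, directly or through altered turnover of other transcription factors. A wholly transcriptional effect then looks like degradation.

Make a nuclear export signal fusion (NES), and demonstrate reduced nuclear signal in images and fractions. Titrate wild type (WT) to the same abundance, since weak expression can pass for inactivity. Then measure target protein and mRNA with both constructs and empty vector (EV).

For protein, R = (EV − NES)/(EV − WT) describes how much effect survives export. Roughly zero points to repression, while one or more suggests degradation is sufficient. Partial retention may reflect both activities or residual nuclear enzyme. If only WT lowers the transcript while both constructs lower the protein, suspect dual control.

Experience is limited to parkin, so verify that your fusion actually stops repressing. Seek independent promoter and protein-turnover evidence too. A tag can affect catalysis, and a ligase that degrades its target inside the nucleus cannot be analyzed this way.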